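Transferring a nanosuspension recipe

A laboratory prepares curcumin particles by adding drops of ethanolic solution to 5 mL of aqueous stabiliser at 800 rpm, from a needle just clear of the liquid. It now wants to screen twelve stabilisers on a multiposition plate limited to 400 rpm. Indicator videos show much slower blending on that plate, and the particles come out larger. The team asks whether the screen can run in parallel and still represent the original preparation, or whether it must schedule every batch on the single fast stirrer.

The schedule depends on whether the slower plate can reproduce the original mixing, and rpm alone cannot settle that. Halving the speed may lengthen mixing three- to fivefold, but releasing drops from a few centimetres up can shorten it five- to eightfold. A raised needle may thus recover the whole loss. It may recover none if circulation is too weak.

Test the plate at 200, 300 and 400 rpm, each with the needle fixed 0, 2 and 3.5 cm above the liquid. Include the original arrangement as a reference. Record at least four backlit indicator neutralisations per condition at 240 frames per second. In a fixed image area, follow the standard deviation of normalised green intensity and time its 95% approach to the final level.

Shortlist settings that match the reference within replicate scatter. Because single drops in a surrogate liquid may not predict continuous feeding, make complete batches and compare size, polydispersity and yield. If these also agree, run the screen in parallel, setting every needle with the same spacer. Otherwise, keep the fast stirrer.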